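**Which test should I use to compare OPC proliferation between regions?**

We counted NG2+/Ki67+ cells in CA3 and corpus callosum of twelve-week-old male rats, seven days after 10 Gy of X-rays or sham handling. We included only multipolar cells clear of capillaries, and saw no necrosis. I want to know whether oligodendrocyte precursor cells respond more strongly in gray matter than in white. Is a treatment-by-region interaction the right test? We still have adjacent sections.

An interaction test that accounts for repeated measurements within rats is reasonable, but establish what you counted first. Multipolar NG2+ cells in unlesioned brain can be dividing microglia, whose numbers climb something like eightfold in rats treated like yours. Dividing OPCs start out about ten times sparser in gray matter, so contamination probably matters more in CA3 and could itself produce an interaction.

Triple-label the adjacent sections for Iba1, NG2 and Ki67. Using confocal steps near 0.5 µm, score only labeling that wraps the nucleus in question. Treat all Iba1+ cells as microglia or macrophages, and nonvascular NG2+/Iba1− cells as presumptive OPCs. Check the latter for PDGFRα on extra sections.

There is no established contamination rate to borrow. For each region and group, measure c, the proportion of NG2+/Ki67+ cells that are Iba1+, and calculate:

corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham)

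Report both dividing populations per cubic millimeter, and run your test on the Iba1− densities. A real OPC increase may well remain.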